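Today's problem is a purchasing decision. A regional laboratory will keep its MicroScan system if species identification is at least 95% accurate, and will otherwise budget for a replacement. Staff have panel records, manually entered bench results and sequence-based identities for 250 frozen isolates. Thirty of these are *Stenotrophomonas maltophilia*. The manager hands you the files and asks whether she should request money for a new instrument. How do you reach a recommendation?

Before comparing the score with 95%, find out whether the oxidase reagent has lowered it. Oxidase is part of the biotype code. Products can disagree on *S. maltophilia*, and a positive entry can turn perfectly good well readings into the name of another non-fermenter.

The accuracy lost equals the species' share multiplied by its oxidase-driven misidentification rate. Our share is 12%. If a quarter were affected, we would lose three points, which could reverse the decision.

First, obtain an oxidase product from a second manufacturer.

Second, and this matters most, try both products on confirmed *S. maltophilia*, ideally ten or more outside these 250, alongside *Pseudomonas aeruginosa* and *Escherichia coli*. Those two controls say nothing about borderline reactions, and a single extra strain could miss the trouble. Use the same overnight blood agar culture for both products, timing each as directed.

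Third, favor the product that reads *S. maltophilia* negative while detecting the positive control. Save a discordant isolate for future lots.

Fourth, if the original product gives unexpected positives, confirm all its positives with the other. Checking them all keeps you blind to identity.

Fifth, settle in advance that the better-verified product wins disagreements. Write down both readings, keep positives shared by both, since some strains truly are positive, and never let sequencing dictate an entry.

Sixth, for each misidentified non-fermenter, check oxidase with the second product before repeating any panel. Recalculate using the original wells. The right species at 85% probability or higher implicates the oxidase step.

Seventh, give the manager the products, lots and accuracy before and after retesting, with oxidase errors separated from panel errors.

The evidence for this effect is slim, its cause is unknown, and these steps are not a validated protocol, so use your own disagreement rate. If retesting lifts accuracy to the target, recommend changing the reagent and keeping the instrument.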